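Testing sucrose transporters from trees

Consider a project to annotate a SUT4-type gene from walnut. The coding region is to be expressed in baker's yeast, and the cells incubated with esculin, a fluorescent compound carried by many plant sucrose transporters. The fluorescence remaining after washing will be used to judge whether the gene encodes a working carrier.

Substrate concentration can decide the verdict. Potato StSUT4, although functional, can go undetected in yeast at the conventional 1 mM esculin, which is reason to check a walnut relative before trusting a negative. Begin at 8 mM and pH 5. Measure empty-vector cells at that same concentration, and test specificity by competition with 20 mM sucrose. Laboratories report differing results, so the first experiment should cover both 1 and 8 mM. The working concentration should then be the lowest at which uptake is both above background and inhibited by sucrose.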